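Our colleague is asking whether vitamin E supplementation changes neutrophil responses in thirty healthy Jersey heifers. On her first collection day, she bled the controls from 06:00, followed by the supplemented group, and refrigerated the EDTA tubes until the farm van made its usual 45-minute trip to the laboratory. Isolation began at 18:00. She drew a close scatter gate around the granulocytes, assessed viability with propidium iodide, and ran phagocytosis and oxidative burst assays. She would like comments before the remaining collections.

She needs different transport before anything else. Cold does not stop neutrophils from entering apoptosis, even when the donors are healthy. After a twelve-hour hold, a third or more are likely to be apoptotic, oxidative burst will be depressed, and most preparations will miss an 80% viability standard. Moving to acid citrate dextrose would not gain her time. The first collection should not be pooled with promptly processed ones.

The deadline for starting isolation should be three hours from the first venepuncture, which here means 09:00. From those 180 minutes she must take away 45 for the road, 15 for packing, 10 for handover and 20 in reserve. That gives her 90 minutes at the chute. She should book a dedicated courier and have the bench staffed on arrival. If thirty heifers will not fit, she can use two batches, each containing both treatments. Isolating at the farm would also work, as would sampling right before departure at a consistent interval from feeding.

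She should also interleave control and supplemented animals and write down each sample's waiting time. Phagocytosis readings can rise over the first three hours, so bleeding one group first can create a false treatment difference.

Her viability check would make damaged preparations look sound. Propidium iodide misses early apoptosis, and a close gate can discard dying cells. She should add annexin V and a granulocyte marker, use scatter solely to drop debris, and report the fraction of all neutrophils negative for both viability stains.

The medium needs one stated glucose concentration. Because glucose enhances the burst and might mask impairment, parallel assays at zero and 7.2 mM are worth considering.

Finally, three hours is a practical limit drawn from sparse evidence. She should rehearse with matched tubes, isolating one straight away and one at her maximum delay, and tally how many individually pass. Once collections resume, graphs of each readout against waiting time will help reveal any remaining drift.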